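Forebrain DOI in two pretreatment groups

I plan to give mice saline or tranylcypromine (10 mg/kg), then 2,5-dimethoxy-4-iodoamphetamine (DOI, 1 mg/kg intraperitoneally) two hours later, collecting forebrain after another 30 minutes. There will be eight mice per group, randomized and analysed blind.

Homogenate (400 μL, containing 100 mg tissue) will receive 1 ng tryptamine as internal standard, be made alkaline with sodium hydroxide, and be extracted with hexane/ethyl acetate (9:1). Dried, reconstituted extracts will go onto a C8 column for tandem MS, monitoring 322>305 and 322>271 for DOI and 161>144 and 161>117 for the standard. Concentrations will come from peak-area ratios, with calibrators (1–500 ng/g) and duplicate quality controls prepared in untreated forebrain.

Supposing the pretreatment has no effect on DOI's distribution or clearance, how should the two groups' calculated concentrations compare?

An internal standard corrects for extraction losses and instrument response only if every sample contains the same amount of it. Here, the calculated DOI concentration is proportional to the DOI peak area divided by the tryptamine peak area, so any extra tryptamine lowers the result.

Could something in brain contribute to either signal? Interference with iodinated DOI at two transitions is unlikely, but tryptamine is itself a natural brain amine. The endogenous compound extracts, elutes and fragments exactly like your spike, so the second transition cannot distinguish them.

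Your spike of 1 ng per 100 mg equals 10 ng/g. Untreated brain contains roughly 1 ng/g or less, a small contribution that the calibrators share. However, that level is low because monoamine oxidase destroys tryptamine very rapidly, and tranylcypromine irreversibly inhibits both forms of the enzyme. After 2.5 hours at 10 mg/kg, tryptamine could plausibly reach tens of ng/g or more, matching or exceeding the spike in the pretreated group alone.

The tranylcypromine group will therefore appear to have substantially less DOI, probably by severalfold, even though the true concentrations are equal. For illustration, an extra 30 ng/g of tryptamine would quadruple the standard's signal and make DOI read at a quarter of its real value. The saline group should read about correctly. Your quality controls will pass because they use untreated tissue, and neither randomization nor blinding will remove the bias.

Replace tryptamine with deuterated DOI, or with a validated analogue that does not occur in brain. If any samples have already been run, look for larger tryptamine peaks alongside similar raw DOI peaks in the pretreated mice. Extracting pretreated forebrain without the spike would confirm the source.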